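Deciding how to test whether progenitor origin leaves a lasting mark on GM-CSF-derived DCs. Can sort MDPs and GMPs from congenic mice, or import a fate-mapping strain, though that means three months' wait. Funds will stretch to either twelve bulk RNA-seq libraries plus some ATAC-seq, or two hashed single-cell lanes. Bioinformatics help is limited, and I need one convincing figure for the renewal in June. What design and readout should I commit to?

Commit to congenic sorts with bulk RNA-seq and ATAC-seq, comparing origins at the same culture age. MDP-derived DCs peak by about day 7 and GMP-derived DCs after the second week, so harvesting each at its peak confounds origin with age. The fate-mapper eats your time, and single-cell data need more analysis than you can support.

- Sort MDPs and GMPs from CD45.1 and CD45.2 mice and co-culture them in 20 ng/mL GM-CSF, so they share an environment. Swap the markers between replicates, and exclude CD115-high monocyte progenitors from the GMP gate.
- Pilot by flow now, counting DCs on days 7, 14, 17 and 21, to set the input ratio and a late harvest with enough of both.
- Re-sort each origin by congenic marker through an identical CD11c+ MHC II-high CD115− gate. Otherwise you'll mostly measure different DC-to-macrophage ratios.
- Use twelve libraries for day 7 MDP-derived DCs and both origins at the late harvest, from four independent preparations. Analyse them in DESeq2, blocking by preparation.
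- Run ATAC-seq on 20,000 to 50,000 unstimulated cells per origin from those same late harvests.

Build the figure around origin versus age. The transcriptomes may largely converge by day 21, so any lasting mark may lie in chromatin or recall of nearby genes, which you can test by qPCR after four hours of 100 ng/mL LPS. Confirm one hit by flow at two late harvest times, since persistence argues against a simple difference in maturity.

If the pilot gives too few comparable DCs, switch to hashed single-cell lanes and pay your core for analysis. Keep the fate-mapper as the renewal's in vivo aim.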